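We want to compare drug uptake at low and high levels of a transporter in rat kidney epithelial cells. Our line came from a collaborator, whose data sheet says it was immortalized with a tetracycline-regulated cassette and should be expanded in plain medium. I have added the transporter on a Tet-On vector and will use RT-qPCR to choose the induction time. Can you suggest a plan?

Transcript from a Tet-responsive promoter reflects both the vector's rtTA and any tTA the host already makes. An immortalizing cassette that works in plain medium suggests Tet-Off control. If so, tTA will drive your transporter without doxycycline, and your low and high conditions may both be high. This is inferred from the mechanism, so test it.

First, ask for the immortalization maps and list the regulators and promoters. Then give parental cells a Tet-responsive reporter without rtTA. A strong signal that falls with doxycycline indicates tTA.

Next, sample transporter cells with and without doxycycline at 0, 24 and 48 hours. Induction equals 2^(untreated ΔCt − treated ΔCt), where ΔCt is transporter Ct minus reference Ct. Abundant untreated transcript with a ratio near one means you have no low condition. Also follow parental growth in doxycycline, which may shut off the immortalizing gene.

If tTA is active, compare uptake in several transporter clones with identically selected fluorescent-protein-only clones, or rebuild with a cumate switch.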